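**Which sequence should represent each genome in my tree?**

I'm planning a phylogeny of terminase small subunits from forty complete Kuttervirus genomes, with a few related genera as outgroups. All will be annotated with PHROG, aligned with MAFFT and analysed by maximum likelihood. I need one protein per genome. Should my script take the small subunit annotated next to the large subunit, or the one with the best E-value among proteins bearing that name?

**Best answer**

Ranking by score within a name assumes that everything with that name is the same kind of thing. But each score only measures fit to its own family. A protein that fits a wrongly named family very well can beat one that fits the right family modestly.

Your second script could therefore collect unrelated proteins from different genomes. MAFFT would still align them, and you might read the resulting deep split as ancient divergence or gene exchange. It could even collect the wrong protein throughout, giving a tidy tree of another gene.

This is a real risk in Kuttervirus, because phrog_800 is probably mislabelled as "terminase small subunit" in the September 2021 release. Its gene occurs in addition to the usual terminase pair and far from it, among nucleotide metabolism genes, and the protein matches deoxynucleoside kinase structures.

Take the gene beside the large subunit, and have the script list every genome with a second candidate. Compare those extras with pdb70, check coverage and read their neighbours, since position alone can mislead in mosaic genomes. When structure and context agree on a kinase, override the label however good its E-value, record the release and evidence, and leave that protein out of the alignment.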